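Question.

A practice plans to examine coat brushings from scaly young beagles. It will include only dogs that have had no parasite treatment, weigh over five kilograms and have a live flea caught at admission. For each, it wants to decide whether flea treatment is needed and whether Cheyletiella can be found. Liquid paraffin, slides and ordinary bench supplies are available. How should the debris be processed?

Model answer. Earlier medication might be feared to have cleared the mites, but these dogs are untreated. The task does resemble one in which a sparse target must be picked out of a mess, where small pieces are probably just overlooked. With flea dirt, microscopy misses traces that wet paper shows, and a dog can go untreated as a result.

For that harm to follow, however, the treatment decision must rest on finding dirt. Every dog here comes with a live flea. Some dirt may well be missed on the slide, and the decision will be the same.

Treat all the dogs for fleas, and use the ordinary mount without reserving any debris for paper. Remove the hair, place the material in liquid paraffin, and scan the entire coverslip in rows at ×40 with moderate light and a lowered condenser, recording mites and eggs.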